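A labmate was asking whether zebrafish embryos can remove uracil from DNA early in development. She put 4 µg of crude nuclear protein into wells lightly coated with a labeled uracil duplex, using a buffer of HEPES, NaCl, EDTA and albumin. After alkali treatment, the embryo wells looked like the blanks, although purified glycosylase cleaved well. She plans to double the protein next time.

Doubling the load may make matters worse. With so little DNA present, extract proteins probably cover the substrate, so even active extract can cleave weakly and do worse above roughly 0.5 µg per well. Salt and albumin do not reliably prevent this, and purified enzyme cannot reveal it. She should repeat the assay with 1 µg/ml herring sperm DNA in all samples and standards to draw those proteins away. These amounts are only guides for embryos, so she should confirm by serial dilution that calculated activity is proportional to protein.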